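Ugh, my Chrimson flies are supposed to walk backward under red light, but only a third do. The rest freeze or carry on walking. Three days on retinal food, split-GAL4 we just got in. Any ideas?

My first bet is that you're only just reaching activation threshold, since weak drive to backward-walking neurons can stall a fly without reversing it. Measure the light at the arena floor, including the edges, then try two-second pulses at roughly 0.02, 0.1, 0.5 and 1 mW/mm², with a minute between them. Check the LED too, because 617 to 630 nm drives Chrimson much better than 660 nm. Test in dim surroundings, ideally filming under infrared.

Next is retinal. Three days is often enough, but it degrades easily. Make fresh food with 0.4 to 0.5 mM all-trans-retinal, added once the food has cooled, and feed for five days in foil-wrapped vials, flipping halfway. If that only partly helps, rear the larvae on 0.2 mM as well. Leave at least a day, preferably two, after CO2 sorting.

With a new stock, I'd also suspect the genotypes. If either split half or the Chrimson is over a balancer, only some offspring inherit all three pieces, and two segregating balancers would leave just a quarter. Check the parents and nonresponders for Cy, Sb or Hu, and select against them.

The quickest way to separate these is to test twenty flies individually, five times each. If most reverse sometimes and improve with brighter light, it's activation strength. If the same third always reverse and the others never do, suspect genotype or expression. Dissect a few of each and look for the Chrimson's fluorescent tag. Should expression be weak or patchy in the right genotype, try 20XUAS-CsChrimson if you aren't using it, or another driver for the same neurons. An established moonwalker line makes a good positive control for the rig.

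Include no-retinal siblings and an empty split-GAL4 cross in the next run. Flies can see bright red light and often pause at its onset, so if the controls freeze too, that part is just startle.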